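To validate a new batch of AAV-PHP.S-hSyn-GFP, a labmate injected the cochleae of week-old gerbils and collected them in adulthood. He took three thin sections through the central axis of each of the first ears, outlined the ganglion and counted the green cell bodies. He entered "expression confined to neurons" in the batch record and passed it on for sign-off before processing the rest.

Signing now could certify as neuron-specific a vector that also labels most inner hair cells. That can happen after neonatal delivery even with hSyn, and his sections graze too few hair cells to exclude it.

The remaining ears should be sectioned at right angles to the modiolus, about 220 µm thick, so that long stretches of hair cells lie beside their innervating neurons. He should identify inner hair cells with calretinin and neurons with parvalbumin, then score GFP staining confocally in every turn. The record should give a labelled percentage for each population.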